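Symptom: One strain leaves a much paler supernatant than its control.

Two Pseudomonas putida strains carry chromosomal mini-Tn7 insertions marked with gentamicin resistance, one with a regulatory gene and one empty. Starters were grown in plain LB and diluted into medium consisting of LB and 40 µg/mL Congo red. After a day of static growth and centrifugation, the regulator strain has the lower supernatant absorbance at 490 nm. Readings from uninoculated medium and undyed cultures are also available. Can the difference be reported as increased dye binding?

The usual approach is to count dye missing from the supernatant as bound, which misleads if something else brings dye down in the centrifuge. Gentamicin added to maintain a plasmid can do this by precipitating Congo red, and it must then be left out of the assay medium.

Here, gentamicin resistance only marks a chromosomal insertion. Neither the starters nor the assay medium contained the drug, and a resistance gene does not cause this precipitation. Read the data in the ordinary way.

Calculate percent bound as 100 × [1 − (S − B)/C]. S is the absorbance of the dyed culture's supernatant, B is that of the same strain grown without dye, and C is that of the uninoculated dye medium, all read against plain LB. If the undyed cultures show unequal growth, normalize to biomass.

If the difference holds across replicates, report increased Congo red binding, consistent with greater exopolysaccharide production. There is no need to change the medium or repeat the experiment on account of the marker.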